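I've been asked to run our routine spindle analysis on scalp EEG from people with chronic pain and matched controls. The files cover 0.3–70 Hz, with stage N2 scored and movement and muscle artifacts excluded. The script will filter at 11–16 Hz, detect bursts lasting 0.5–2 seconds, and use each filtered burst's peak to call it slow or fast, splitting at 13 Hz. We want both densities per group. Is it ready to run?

Restless patients would ordinarily make me worry about muscle activity, but those stretches are already excluded. I am less comfortable that one filtered trace both finds the events and says what they are. A burst of only a few cycles has no sharp frequency. If it is strong and lies just outside the band, some of it gets through, and that remnant will seem to peak within the band. A steeper filter can't prevent this, because the spread belongs to the burst.

What lives next door to my band? Alpha does, and it can intrude into sleep. A half-second burst at 10 Hz has energy above 11 Hz, so the script could call it a slow spindle. If one group has more alpha, I might report extra slow spindles that don't exist. I don't know how often this happens with our detector, so for now it is a suspicion.

Still, I can't treat detection at 11–16 Hz as proof of an 11–16 Hz rhythm, and I'll change the script before running it. It will keep the detection times, return to the original EEG, and search each event's spectrum from about 6 to 20 Hz for a peak distinct from the slow background. I'll plot those peaks for each person, widen the search if they bunch at its floor, and check borderline events against raw cycle spacing. Anything peaking outside 11–16 Hz will get its own column beside the slow and fast spindle densities.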